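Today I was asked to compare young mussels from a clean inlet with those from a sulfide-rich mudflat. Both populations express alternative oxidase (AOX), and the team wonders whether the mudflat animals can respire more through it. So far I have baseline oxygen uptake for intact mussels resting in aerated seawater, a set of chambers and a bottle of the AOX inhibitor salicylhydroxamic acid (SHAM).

I'll need potassium cyanide (KCN) as well. Either inhibitor by itself might drive resting uptake upward, and stress might flatten or flip that response, so control minus SHAM could mistake a difference in stress for a difference in AOX.

Each population gets vehicle, SHAM, KCN and the combination, with identical timing. I'll compare rate(KCN) − rate(KCN + SHAM), treating it only as apparent capacity. The evidence for stimulation is mixed and may not extend to mussels, so I'll first try several doses and watch for rates above vehicle.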